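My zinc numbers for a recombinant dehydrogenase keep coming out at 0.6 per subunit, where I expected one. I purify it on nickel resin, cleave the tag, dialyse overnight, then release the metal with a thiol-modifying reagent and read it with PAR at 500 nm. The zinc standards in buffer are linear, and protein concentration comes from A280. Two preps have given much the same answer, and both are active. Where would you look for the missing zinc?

My best bet is that the enzyme really is underloaded, since a prep with 60% occupancy can still be quite active. I'd check these in order.

1. Zinc was never loaded or was lost during purification. Incubate an aliquot with two equivalents of zinc for an hour, using TCEP as reductant, then desalt. If both zinc content and specific activity rise, you have your answer. Next time, add about 100 µM zinc sulfate at induction and omit EDTA and DTT during cleavage and dialysis.
2. Release is incomplete. Buried sites open slowly, and leftover reductant consumes your thiol reagent. Repeat in 4 M guanidine hydrochloride with reagent in excess over all thiols and 100 µM PAR, reading to a plateau.
3. The sample suppresses the colour. Standards in plain buffer won't reveal competing ligands, so spike treated protein with known zinc. If recovery is low, desalt first and use matched standards.
4. A280 overestimates the protein. Check that the extinction coefficient is for one cleaved subunit, and scan from 240 to 400 nm for bound cofactor, nucleic acid or scattering. Amino acid analysis will settle any doubt.

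The quickest way to narrow this down is ICP-MS on an acid digest, with dialysis buffer as the blank. One zinc per subunit implicates the PAR assay, while 0.6 points to occupancy or protein concentration. Ask for nickel too, in case it occupies some sites.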